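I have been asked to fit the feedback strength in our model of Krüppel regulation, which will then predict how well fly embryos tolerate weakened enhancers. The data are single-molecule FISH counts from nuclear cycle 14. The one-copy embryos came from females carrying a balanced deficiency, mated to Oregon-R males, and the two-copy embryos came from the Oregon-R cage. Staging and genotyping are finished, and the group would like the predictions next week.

My feedback parameter will rest on R, the mean one-copy count divided by the mean two-copy count. But these groups had different mothers. A female missing one copy of many genes may make altered eggs, which can raise even purely zygotic transcription. The fit would credit that rise to feedback and predict embryos that are too robust. More counts would only tighten the wrong answer.

So I need deficiency males crossed to Oregon-R females, with the existing cross and the Oregon-R controls repeated alongside. While those are collected, I will look up the deleted genes for roles in oogenesis. For each direction I will calculate the fraction of lost expression recovered, 2R − 1, and bootstrap embryos for intervals on both ratios and their difference.

The model gets the ratio from deficiency fathers, and if the directions disagree I will report both. Evidence for this effect is narrow, so I cannot assume its size or sign for our stock. Anything I deliver before the new cross is scored must be marked provisional.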